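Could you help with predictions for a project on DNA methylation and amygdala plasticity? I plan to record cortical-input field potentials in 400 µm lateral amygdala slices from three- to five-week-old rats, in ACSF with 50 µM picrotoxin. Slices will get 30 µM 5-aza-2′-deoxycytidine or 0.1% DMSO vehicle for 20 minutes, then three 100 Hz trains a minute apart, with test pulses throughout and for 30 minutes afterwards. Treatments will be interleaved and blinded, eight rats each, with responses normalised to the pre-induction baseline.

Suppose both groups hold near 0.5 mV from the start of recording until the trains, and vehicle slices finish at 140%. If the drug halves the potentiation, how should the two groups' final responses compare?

My first thought is whether the drug could shift ordinary transmission, since normalising to an altered baseline might disguise that as a change in plasticity. But both groups hold near 0.5 mV throughout the 20-minute exposure, so they start from the same place. A delayed effect beginning just after the trains is possible, but nothing here points to one.

I also wonder about the mechanism. This drug classically traps methyltransferases after incorporation into replicating DNA, and these neurons don't divide. That would make me cautious about attributing such a rapid effect to demethylation, but it doesn't alter the comparison if the drug halves potentiation as supposed.

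What gets halved is the increase above baseline. Vehicle slices gain 40 percentage points, or 0.2 mV, so treated slices should gain 20 points, or 0.1 mV.

I therefore expect the drug group to finish at about 120% of baseline, or 0.60 mV, against 140%, or 0.70 mV, with vehicle. Both groups remain potentiated, with the treated response about 0.10 mV smaller, which is roughly 86% of the final vehicle response.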